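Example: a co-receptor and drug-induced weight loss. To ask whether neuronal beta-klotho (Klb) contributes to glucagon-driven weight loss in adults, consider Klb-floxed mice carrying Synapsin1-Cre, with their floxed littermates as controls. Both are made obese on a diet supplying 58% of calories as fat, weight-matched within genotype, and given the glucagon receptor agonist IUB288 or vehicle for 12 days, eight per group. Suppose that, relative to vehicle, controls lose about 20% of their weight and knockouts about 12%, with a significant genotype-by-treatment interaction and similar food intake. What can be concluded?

I'll start with the size of the gap. For a mouse of roughly 50 g, the losses are 10 g and 6 g. If the 4 g difference is mostly fat, it represents roughly 30 kcal, or 2.5 kcal a day against a turnover of perhaps 13. That is a plausible difference in expenditure, and a feeding difference large enough to explain it all would probably have shown.

Could the knockouts simply run out of fat? Obese mice of that size carry roughly 15 to 20 g, so a 6 g loss leaves plenty. They would have to start far leaner for that to matter, which their baseline weights would reveal.

I also wonder about development, since Synapsin1-Cre acts from embryonic life. Altered wiring would have to remove two fifths of the drug response independently of the receptor's adult function. I can't exclude that, but there is a much more direct route: glucagon receptor agonism induces liver FGF21 within hours, and FGF21 acts through neuronal Klb to raise expenditure in adults. Nothing here suggests a developmental defect, and compensation would tend to shrink the gap. Adult-induced deletion would settle the timing formally.

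I conclude that neuronal Klb is needed for the full weight loss response to IUB288, most likely through adult FGF21 signalling. Deletion removes about 8 of 20 percentage points, roughly 40% of the effect. Similar intake points towards energy expenditure, though that wasn't measured, and the remaining 60% reflects other pathways or Klb in neurons that escaped deletion.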